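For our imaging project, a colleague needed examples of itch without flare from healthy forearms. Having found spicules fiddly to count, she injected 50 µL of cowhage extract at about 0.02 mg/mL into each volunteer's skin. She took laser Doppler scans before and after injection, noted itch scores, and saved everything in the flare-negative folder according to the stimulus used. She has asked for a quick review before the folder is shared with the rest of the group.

Labelling cowhage images flare-negative is customary, but it fails here because that reputation belongs to spicules. Expect injected extract to produce a flare exceeding 10 cm², compared with about 1 cm² for spicules. Deeper mechano-insensitive C-fibres are the probable cause.

She should withhold the folder and measure each response as pixels above baseline noise times pixel area, using the larger post-injection value. A starting limit of about 1 cm² should be checked against vehicle and histamine controls.

For replacements, she can return to spicules or, with approval, inject 50 µL of β-alanine (8.9 mg/mL) or BAM8-22 (0.04 mg/mL) in synthetic interstitial fluid at pH 7.4. Minor local redness from low-dose BAM8-22 is acceptable, but the much stronger spicule-loading solutions should not be substituted.

Injections need separate sites, at least 10 minutes apart, with scans at baseline, 1.5 and 3.5 minutes and 0–10 itch and pain ratings every 10 seconds for 6 minutes. As the evidence is sparse, she should pilot first and review trials with spreading flare or peak itch under 1.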